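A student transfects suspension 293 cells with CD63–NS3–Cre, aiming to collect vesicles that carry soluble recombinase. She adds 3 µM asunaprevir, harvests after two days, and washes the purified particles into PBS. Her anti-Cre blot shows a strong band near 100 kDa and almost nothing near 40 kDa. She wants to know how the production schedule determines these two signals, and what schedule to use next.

Cre needs its anchor to be sorted, and cleavage effectively stops by isolation. Therefore, free cargo ≈ fusion loaded × fraction cleaved between loading and isolation.

Asunaprevir pushes the second factor toward zero, and warming afterward for even 72 hours does not restore it. Without drug, cleavage appears slow enough that both factors stay above zero.

She should therefore omit asunaprevir, harvest at 48 hours, purify cold and skip warming. Because this rests on limited blot evidence, she should compare free/(free + fusion) and free Cre per particle against a small inhibited culture.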